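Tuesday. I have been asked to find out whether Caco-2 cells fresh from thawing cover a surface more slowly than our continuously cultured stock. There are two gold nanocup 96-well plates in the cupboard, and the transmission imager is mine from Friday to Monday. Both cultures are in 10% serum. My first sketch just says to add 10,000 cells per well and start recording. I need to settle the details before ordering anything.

What will the sensor actually see? It sees only what hugs the gold, so relying on serum for attachment would cost me signal. I'll order polyethyleneimine, which should anchor Caco-2 better than poly-L-lysine or collagen IV. Each well gets 50 µL at 100 µg/mL for two hours at 37°C, two sterile water rinses to clear the toxic excess, and then a baseline in medium. I'll also seed 20,000 for a stable trace, because 10,000 would be sparse. Not every lab finds this helps, so I'll check both cultures on uncoated wells too.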